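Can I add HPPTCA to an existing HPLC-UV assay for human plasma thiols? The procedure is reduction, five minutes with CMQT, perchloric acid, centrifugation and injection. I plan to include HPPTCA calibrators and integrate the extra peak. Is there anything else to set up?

Yes, you need a pause between the acid and the centrifuge. Leave the labelled, acidified mixtures for about five hours at room temperature, calibrators included. The HPPTCA peak takes that long to develop, and it then remains stable for at least 48 hours.

With immediate injection you miss much of the signal, and each result depends on how long its vial happened to queue. Your cysteine peak barely changes over those hours, so it cannot tell you when HPPTCA is ready. Write the five hours into the procedure for every HPPTCA run.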